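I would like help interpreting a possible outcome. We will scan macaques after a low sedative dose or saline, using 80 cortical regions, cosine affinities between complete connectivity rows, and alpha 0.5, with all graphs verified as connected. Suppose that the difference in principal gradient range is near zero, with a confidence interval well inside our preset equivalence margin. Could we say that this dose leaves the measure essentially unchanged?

People will ask whether you had enough animals, but an interval that narrow would show adequate precision.

A null from a derived measure does invite the question of whether the derivation erased the difference. Discarding weak inputs and compressing the remainder can do that. It is probably why the common recipe of 10% density and normalized angle can miss anaesthetic contraction in coarse parcellations, with alpha making little difference.

That explanation requires the rows to be cut down or the similarities to be squeezed by the angular conversion. You use complete rows, so the weak connections remain, and plain cosine, so the conversion never happens.

You could therefore read the equivalence test in the normal way. Give the estimate, interval, margin and embedding settings, and state that any change in this measure at this dose is smaller than your margin.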